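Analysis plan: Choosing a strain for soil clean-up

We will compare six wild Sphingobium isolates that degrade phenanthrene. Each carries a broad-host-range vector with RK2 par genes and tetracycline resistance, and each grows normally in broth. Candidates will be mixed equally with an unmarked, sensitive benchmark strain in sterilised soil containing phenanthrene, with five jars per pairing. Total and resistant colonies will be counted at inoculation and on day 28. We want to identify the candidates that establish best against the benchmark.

No decline will be interpreted as poor establishment until plasmid retention has been measured in that candidate. The soil contains no antibiotic, and counting the benchmark as total minus resistant colonies would credit it with every candidate cell that lost the vector. At retention r, an equal competitor would score r/(2−r), so half retention would mimic a threefold disadvantage.

Some wild Rhizobium isolates readily lose par-stabilised plasmids. Whether our Sphingobium isolates do is unknown, and neither normal growth nor agreement among jars can exclude it.

1. We will grow each marked candidate alone for about 20 generations without antibiotic, plate nonselectively and patch at least 100 colonies onto tetracycline.
2. We will also incubate each alone in the same soil and repeat the patching on day 28. This resistant fraction will serve as r, because broth may not predict soil. Candidates with retention near 100% will need no correction.
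3. Where loss occurs, sensitive colonies from mixed jars will be identified by strain-specific PCR and credited to the right strain. Patching alone cannot tell them apart. Competing a candidate against its parent would not resolve the issue either, since that confounds loss with fitness cost.
4. If typing fails, we will divide the resistant count by r before subtracting from the total, and label the result approximate.
5. For each jar, we will calculate [p/(1−p)]/[p₀/(1−p₀)], where p and p₀ are the candidate's corrected final and initial shares. Rankings will use mean log indices with confidence intervals.
6. Badly affected candidates will be retested with a chromosomal marker validated against the parent.

We will report retention beside every index. A decline will be attributed to plasmid loss only as far as the measurements support, because an unstable strain may also compete poorly.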